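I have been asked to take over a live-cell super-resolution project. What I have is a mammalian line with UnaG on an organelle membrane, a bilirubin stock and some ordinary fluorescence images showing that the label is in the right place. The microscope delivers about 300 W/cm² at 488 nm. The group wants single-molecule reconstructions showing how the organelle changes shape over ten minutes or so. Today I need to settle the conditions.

A quick run in aerated medium would miss many molecules and could pass off a light-frozen organelle as a stable one. My instinct says that both the cells and the blinking need air, since UnaG goes dark by photo-oxidation. But it keeps blinking with a scavenger present, switching off about fivefold more slowly and giving more photons each time. Scavenger plus bilirubin also protects cells, probably by reducing reactive oxygen species.

So I will make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, to absorb the acid the enzyme produces. At the last moment I will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. If spots crowd together, I will lower bilirubin, because letting air in sacrifices photons.

I will stay within 15 minutes and then return the cells to growth medium. Survival for hours is a reasonable expectation, but it rests on one cell line and does not prove normal physiology. I must compare photon counts with and without enzymes, and follow movement and viability in lit and unlit cells.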